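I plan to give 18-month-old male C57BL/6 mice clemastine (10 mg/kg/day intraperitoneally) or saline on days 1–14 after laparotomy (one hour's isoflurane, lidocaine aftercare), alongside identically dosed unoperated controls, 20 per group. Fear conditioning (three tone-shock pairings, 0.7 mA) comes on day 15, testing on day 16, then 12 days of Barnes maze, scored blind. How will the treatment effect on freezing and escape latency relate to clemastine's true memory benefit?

Freezing and escape latency both depend on movement and motivation as well as memory. Clemastine is a sedating antihistamine with antimuscarinic activity, so drug present during testing could increase immobility or impair learning. However, conditioning comes about a day after the last dose, the freezing test two days after, and the maze later still. Acute sedation should have largely subsided. It would also tend to increase freezing while slowing escape, so it could not readily mimic improvement in both tasks.

Postoperative pain, weakness or anxiety could matter if clemastine relieved them enough to speed escape. By day 15, though, isoflurane has long cleared and laparotomy wounds have largely healed, even in aged mice. Remaining differences in movement are likely to be small, and the dosed unoperated groups would reveal a general lasting drug effect. Pre-shock freezing, maze speed and errors before reaching the target provide checks from the same recordings.

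The treatment effect should therefore reflect clemastine's true memory benefit reasonably well, without substantial motor or anxiety bias. If it rescues a postoperative deficit, treated operated mice should freeze more to the context and escape sooner than saline-treated operated mice, approaching the unoperated controls. If there is no memory benefit, little difference is expected.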